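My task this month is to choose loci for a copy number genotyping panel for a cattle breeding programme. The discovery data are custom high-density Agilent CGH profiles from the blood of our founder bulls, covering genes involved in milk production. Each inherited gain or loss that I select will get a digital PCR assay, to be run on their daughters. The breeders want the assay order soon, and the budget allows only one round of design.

Whatever I miss in the bulls will never be typed in the daughters. I am tempted to protect the budget with ADM-2 at 8, but that might discard half the real loci. Many will occupy just a few probes and score little above 6, while long, low artifacts would still get assays.

So I will use 6, with centralization and GC correction but no Fuzzy Zero, and collect intervals having at least two probes and an absolute mean log2 ratio above 0.3. To earn an assay, a locus must look like a whole-copy change: at least a third of its probes, or two out of a three-probe call, must reach +0.5 or −0.8. A colleague and I will both go through the plots, including uncalled targets, and I will check the shortlist by qPCR before ordering.

I have no validation of these limits in cattle. I will see which known small variants and known false calls they retain, and soften them if true ratios are compressed. Duplicate arrays on a few bulls will show roughly what I am missing.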